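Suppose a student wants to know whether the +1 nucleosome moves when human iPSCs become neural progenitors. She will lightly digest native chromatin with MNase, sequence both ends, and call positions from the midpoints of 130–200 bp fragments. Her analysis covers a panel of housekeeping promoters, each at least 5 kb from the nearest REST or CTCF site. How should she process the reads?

She should keep her 130–200 bp window and call positions as planned.

**1. When would that window need another look?**

It would at REST and CTCF sites, which can produce motif-centered fragments near 122–137 bp that partly pass the filter. That range has been established only as an average for one iPSC line and progenitors made from it. Whether the fragments reflect bound factor or fragile nucleosomes varies between laboratories' results. At such sites she would plot length against position, separate any overlapping class, and check its identity by H3 and factor ChIP.

**2. Which detail settles the matter here?**

Every promoter lies at least 5 kb from those sites. A fragment centered on one of them cannot reach the +1 nucleosomes she is measuring.

**3. Would keeping only 162–188 bp be safer anyway?**

No. It would discard core-length reads and could conceal fragile nucleosomes, all to remove an overlap her panel doesn't have. She should apply the usual window to both cell types and compare the +1 midpoints across replicates.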